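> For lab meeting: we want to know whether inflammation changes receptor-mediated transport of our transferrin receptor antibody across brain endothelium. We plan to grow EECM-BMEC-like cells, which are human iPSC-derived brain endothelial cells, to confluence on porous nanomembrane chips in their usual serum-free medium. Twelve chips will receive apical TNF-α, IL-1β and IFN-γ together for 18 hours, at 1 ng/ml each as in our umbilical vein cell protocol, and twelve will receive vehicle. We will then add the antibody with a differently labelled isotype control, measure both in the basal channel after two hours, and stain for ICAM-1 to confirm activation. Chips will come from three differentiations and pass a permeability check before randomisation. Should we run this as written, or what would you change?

The quantity I want is the difference between two antibody fluxes, so I need to know how big each could be. Receptor-mediated transport might contribute an apparent permeability around 10⁻⁷ cm/s. IgG diffuses about half a millimetre in two hours, so a bare nanomembrane would give something nearer 10⁻⁵ cm/s. Opening just one percent of the monolayer could therefore add as much flux as the whole receptor route.

Does the isotype control rescue that? It handles modest leak, along with fluid-phase uptake. But if leak reaches ten times the specific signal, a ten percent mismatch between the labelled antibodies equals everything I hope to measure. Adding more antibody would not help, because receptors saturate while leak keeps rising.

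So would this dose open gaps? At 1 ng/ml, each cytokine is roughly 20 to 60 pM, which sounds gentle. Yet 100 µl over perhaps 20,000 cells supplies upwards of 50,000 molecules per cell, and signalling needs few occupied receptors. I cannot count on depletion, and TNF-α and IFN-γ have 18 hours to reinforce each other in loosening junctions and promoting death. The dose also comes from umbilical vein cells, usually grown with protective serum. My background understanding is that serum-free EECM-BMEC-like cells activate at much lower concentrations. Barrier damage seems a substantial risk, though I cannot be certain of it.

Would we notice in time? The permeability check precedes treatment, and surviving cells in a damaged layer would still stain brightly for ICAM-1. The isotype would reveal the problem only after all 24 chips were spent. Batch variation worries me much less, given three differentiations and randomisation, and two hours should allow several rounds of receptor trafficking.

I would hold the main run and titrate the cocktail on a few spare chips, using vehicle and 10, 30, 100 and 1,000 pg/ml each for 18 hours in the same medium. Then I would run the design as written at the highest dose that induces ICAM-1 while leaving post-treatment isotype flux close to vehicle.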